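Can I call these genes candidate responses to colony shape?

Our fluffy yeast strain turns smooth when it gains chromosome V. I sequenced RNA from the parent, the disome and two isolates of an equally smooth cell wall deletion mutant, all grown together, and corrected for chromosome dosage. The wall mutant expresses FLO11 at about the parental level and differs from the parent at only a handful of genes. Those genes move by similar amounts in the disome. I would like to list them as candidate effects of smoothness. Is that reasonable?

Best answer: Yes, go ahead. Overlap of this kind misleads when the smooth control is flo11Δ, because deleting FLO11 alters many genes, including its own regulators, and can mimic a variant that represses FLO11 for reasons unrelated to shape. Your control still expresses FLO11 and changes little else, so that concern does not apply. List the genes that move in the same direction and by similar amounts in the disome and both control isolates. Keep the word "candidate", since any deletion can have side effects.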